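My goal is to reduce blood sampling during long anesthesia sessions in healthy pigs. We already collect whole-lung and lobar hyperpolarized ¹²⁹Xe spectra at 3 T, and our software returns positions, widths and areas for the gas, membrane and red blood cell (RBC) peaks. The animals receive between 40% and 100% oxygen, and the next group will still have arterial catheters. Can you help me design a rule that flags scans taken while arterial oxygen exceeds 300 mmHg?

Base the flag on a low RBC shift, calibrated against arterial oxygen pressure (PaO₂) in your own pigs. A rule borrowed from humans would look for a high shift and expect no information beyond full saturation. In pigs the shift declines with oxygenation and apparently continues declining in saturated arterial blood, by around 2 ppm across your range.

1. Sketch the threshold with shift ≈ 208.8 − 0.01 × (PaO₂ − 180), intended for roughly 180 to 390 mmHg. This puts 300 mmHg near 207.6 ppm, with lower shifts triggering the flag. The relation is weakly established, so replace it with your own.
2. Collect calibration scans at both extremes and intermediate oxygen levels in random order. Wait about 20 minutes per level, match lung inflation, and sample arterial blood just before acquisition. Withhold gadolinium until the end, since it could alter shifts.
3. Fit in the time domain, with a Voigt membrane line and Lorentzian gas and RBC lines. Seed the fit from your averaged spectrum, because human limits can shut out the pig peak.
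4. Tabulate RBC-membrane separation beside the gas-referenced shifts. It should close from around 12 to 10 ppm, with the membrane moving only about 0.1 ppm. If both peaks move equally, suspect the reference before raising a flag.
5. Regress shift on PaO₂. Compare a straight line with shift = a − b × ln(PaO₂), and evaluate the better fit at 300 mmHg to obtain your cutoff.
6. Test that cutoff in animals excluded from fitting. The RBC line may broaden by about 10 Hz over this range, but add linewidth and its interaction with shift only if they improve those predictions.

Keep sampling blood until the error rate is acceptable. Compare lobar spectra only with matching lobes, since shifts and widths vary regionally, and treat regional oxygen maps as unvalidated. Do not extend the rule to diseased lungs or another species.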